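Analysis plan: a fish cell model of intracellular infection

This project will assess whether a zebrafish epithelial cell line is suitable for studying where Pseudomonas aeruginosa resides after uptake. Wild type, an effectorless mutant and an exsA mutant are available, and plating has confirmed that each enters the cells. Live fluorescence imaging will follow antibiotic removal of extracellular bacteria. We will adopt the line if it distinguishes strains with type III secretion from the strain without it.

**Label assignment.** Wild type and the effectorless mutant will express GFP from a type III secretion promoter. The exsA mutant cannot do so and will be the only strain given inducible GFP and 1% L-arabinose. Inducing all three could impair secretion and cytoplasmic spread in the first two, leading us to reject a useful cell line.

**Validation.** Support for this concern is limited to one bacterial background and construct, and its size in fish cells must be measured. We will first score wild-type spread under each label. We will also culture wild type with and without the inducible plasmid, each with and without arabinose, stimulate with 2 mM EGTA, and compare density-normalized supernatant precipitates by gel. A common inducible label will be acceptable only if it preserves both readouts.

**Outcome.** At each hour, we will divide the number of invaded, propidium iodide-negative cells showing spread by all invaded, propidium iodide-negative cells. Intensity will not be compared across labels.

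**Interpretation.** Reporter estimates will refer to bacteria expressing the secretion system, because silent vacuolar bacteria go undetected.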